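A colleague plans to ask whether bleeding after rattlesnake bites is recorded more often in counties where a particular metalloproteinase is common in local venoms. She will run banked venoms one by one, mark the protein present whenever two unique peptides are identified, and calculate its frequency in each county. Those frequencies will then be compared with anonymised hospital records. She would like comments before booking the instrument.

The presence rule needs changing, because the clinical comparison rests on it. Venom from snakes lacking a metalloproteinase gene can still give peptides assigned solely to its product. In one known instance, they span almost half the informative sequence of the metalloproteinase domain. If her target behaves similarly, counties could all look positive and a real association could vanish. Demanding zero peptides for absence would hide the difference too.

She should first set aside sequence shared with relatives or undetected throughout the collection. For each venom, she should tabulate coverage of what remains and counts for a common set of peptides. Clear positives will be almost fully covered, with much higher counts. Sparse coverage with slight signal should be recorded as probable absence. Scoring an abundant, universally expected relative the same way will flag bad runs.

Pooling with tandem mass tags would invalidate the coverage comparison and require intensities against known negatives in each batch, with separate confirmation.

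I recommend booking the individual runs and checking representative calls by sequencing or a specific antibody before computing county frequencies.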